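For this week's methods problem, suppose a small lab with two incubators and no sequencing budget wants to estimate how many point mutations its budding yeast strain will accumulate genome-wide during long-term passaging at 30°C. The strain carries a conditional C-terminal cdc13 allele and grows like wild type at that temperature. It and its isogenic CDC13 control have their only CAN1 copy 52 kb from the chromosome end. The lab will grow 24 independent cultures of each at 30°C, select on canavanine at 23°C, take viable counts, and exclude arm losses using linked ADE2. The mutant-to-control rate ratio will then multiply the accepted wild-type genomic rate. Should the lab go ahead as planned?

Multiplying by our ratio assumes that the allele changes mutation at CAN1 by the same factor as elsewhere. The measurement itself looks sound: 24 cultures can resolve a change of about twofold, viable counts correct for plating differences, and ADE2 removes arm losses.

But Cdc13 protects telomeres. When it fails, resection can expose tens of kilobases of single-stranded DNA, where damaged bases have no complementary strand to guide repair. A cell that fills the gap can keep ADE2 and acquire a can1 point mutation, so it passes our filter.

Do normal growth and a distance of 52 kb make that negligible? They suggest that resection rarely reaches the reporter, so let's ask how rare it must be. The ordinary CAN1 rate is around 2 × 10⁻⁷ per division. If we guess that a single-stranded episode raises it a hundredfold to a thousandfold, episodes in just 1% to 0.1% of divisions would double our reading. We could easily miss that in a growth curve. We don't know whether this allele reaches those frequencies, but nothing stated excludes them.

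Now we scale up. Thirty-two chromosome ends times 52 kb is about 1.7 Mb, or 14% of the genome. A tenfold increase confined to those regions would raise the total only about 2.3-fold, while we would report tenfold. Conversely, a hundredfold increase confined to the last 10 kb would more than triple the total while our reporter showed nothing. More cultures would fix neither error.

The risk of a severalfold error is too large to go ahead as planned. We should also run the assay with the sole CAN1 copy moved hundreds of kilobases from any telomere in both strains, which needs only PCR and transformation. That ratio can scale the bulk of the genome, with the chromosome ends reported as a separate, incompletely measured contribution.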